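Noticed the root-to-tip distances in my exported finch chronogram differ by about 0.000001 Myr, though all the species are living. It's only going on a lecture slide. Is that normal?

Yes, that's normal. A difference of 0.000001 Myr is one year, and it almost certainly comes from branch lengths being rounded on export. It will be invisible on your slide, so use the tree as it is.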